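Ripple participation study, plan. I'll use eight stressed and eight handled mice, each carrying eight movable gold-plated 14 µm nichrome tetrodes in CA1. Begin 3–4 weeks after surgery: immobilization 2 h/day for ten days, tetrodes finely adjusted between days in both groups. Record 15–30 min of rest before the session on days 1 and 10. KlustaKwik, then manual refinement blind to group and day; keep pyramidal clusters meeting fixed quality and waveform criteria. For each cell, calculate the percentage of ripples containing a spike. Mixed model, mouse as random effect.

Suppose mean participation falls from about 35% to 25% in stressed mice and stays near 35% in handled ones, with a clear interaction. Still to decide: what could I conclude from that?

Lost spikes could mimic reduced participation, since gliosis, ageing gold plating and tetrode movement can all degrade isolation. Assuming roughly Poisson firing, however, a fall from 35% to 25% requires losing about a third of ripple spikes, and only in stressed mice. Electrodes and adjustments are shared between groups, and sorting is blind with fixed criteria. Struggling during immobilization could jolt the drive, but recordings precede that day's session, and damage on this scale should show in amplitudes and cluster yield. This explanation is unlikely.

Immobilization could also change the rest period itself, because mice anticipating restraint may sleep less, and ripple properties vary with state. Shorter ripples or lower overall firing would each reduce participation. The decrease would still be real, but comparing sleep state, ripple duration and firing rate would clarify its origin.

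The result would support the conclusion that repeated immobilization reduces the average fraction of ripples in which CA1 pyramidal cells fire during rest, by about ten percentage points relative to handling. The effect is present roughly a day after the ninth session, so it outlasts the acute restraint. Because tetrodes were moved, this describes the sampled population, without showing that particular neurons changed or that memory suffered.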